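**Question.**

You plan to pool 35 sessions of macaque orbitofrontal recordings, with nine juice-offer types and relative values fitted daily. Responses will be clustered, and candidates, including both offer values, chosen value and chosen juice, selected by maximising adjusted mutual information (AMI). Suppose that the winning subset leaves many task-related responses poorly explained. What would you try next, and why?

**Model answer.** The procedure infers how many sources exist from how many it can distinguish. Sources that look alike may be fused, giving a tidy but incomplete inventory. Sequence assembly offers an example: it folds two identical copies of a cloning vector into one, and a clone carrying two inserts appears to carry a single insert.

Here the look-alikes are correlated value variables. Their neighbouring clusters, broadened by daily shifts in preference, probably merge. AMI then tends to favour too few variables, and the leftover responses could be mistaken for noise or for some novel code.

Before inventing candidates, I would therefore revisit the count, since the AMI maximum is conservative and cannot settle both number and identity. I would add existing candidates by regression for as long as each explained at least another 5% of responses. I would then take the best AMI subset of that size, even though it scores below the peak, and check whether it accounts for the leftover responses.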